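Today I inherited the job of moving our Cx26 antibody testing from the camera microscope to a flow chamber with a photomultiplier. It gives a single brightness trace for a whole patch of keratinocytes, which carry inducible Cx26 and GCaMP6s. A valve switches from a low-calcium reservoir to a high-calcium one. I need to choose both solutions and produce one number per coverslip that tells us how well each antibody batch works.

The first reservoir matters most. My instinct is to make it nearly calcium-free to open every channel, but the detector sees the cells' entire Ca2+ response. That includes a spike within about 20 seconds and a wide wave cresting at 2–3 minutes. The wave carries much of the area, and starting at 20 µM instead of 60 µM can remove it. I could open more channels and end up with a less sensitive test. Drained stores might explain this, though that is untested, and I cannot rely on store-operated entry to make up the loss.

I will induce for about 24 hours, since uncontrolled expression of leaky channels kills cells. Confluent coverslips will then sit in 60 µM Ca2+ for 15 minutes at room temperature. The threshold is poorly established, so my pilot will also cover 20, 40 and 100 µM, with and without blocker. I will keep the level that retains the wave and gives the clearest separation.

For each run, I will sample once per second, collect 20 seconds of baseline, switch to 2 mM and record for ten minutes. The chamber must exchange properly, because the wave needs more than roughly 0.5 mM. Last comes about 0.4 µM ionomycin, whose peak should clearly top both earlier ones to show that the indicator had headroom. Each coverslip gets one run.

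My number will be the integral of (F − F0)/(peak ionomycin F − F0), where F0 is baseline brightness, from the switch until just before ionomycin.

Controls will be uninduced cells, 100 µM flufenamic acid and a trusted antibody batch. If unblocked cells lack the wave, I will check both reservoirs before blaming the channels. Traces pushed below baseline no longer measure Ca2+ load and will need a dye uptake check. I will report the area as an index that may be nonlinear.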